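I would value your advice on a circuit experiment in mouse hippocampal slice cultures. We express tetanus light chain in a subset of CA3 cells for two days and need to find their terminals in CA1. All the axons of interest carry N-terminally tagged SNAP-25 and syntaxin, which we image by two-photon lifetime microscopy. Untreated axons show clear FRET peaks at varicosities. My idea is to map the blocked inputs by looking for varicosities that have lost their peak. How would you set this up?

Identify blocked axons by their shafts, because their varicosities will probably keep the peak. VAMP2 cleavage stops the supply of post-fusion cis complexes, lowering the signal along the whole axon. SNAP-25 and syntaxin still associate at terminals, probably with help from the active zone, so your search would miss most blocked inputs.

First, measure the bound fraction in untreated varicosities and adjacent shafts free of docked vesicles. Subtract shaft from varicosity. Provided cis complexes have equilibrated along the axon, this difference roughly predicts what a blocked terminal retains, often a tenth or slightly more.

Next, at matched, near-endogenous acceptor expression, look for axons whose shafts have fallen to about the donor-only value. Their terminals should stand out near the predicted level. Confirm the assignment by loss of VAMP2 staining, and use a syntaxin/syntaxin pair to exclude crowding.

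These expectations come from cortical cultures, so check them on identified light-chain-expressing axons in your slices first. Keep the two-day interval, since an acute block may leave cis complexes uncleared.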